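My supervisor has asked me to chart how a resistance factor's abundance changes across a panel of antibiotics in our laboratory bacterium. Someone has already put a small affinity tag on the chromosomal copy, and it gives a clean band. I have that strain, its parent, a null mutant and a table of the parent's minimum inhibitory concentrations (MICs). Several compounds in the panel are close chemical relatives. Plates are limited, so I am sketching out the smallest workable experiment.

I am tempted to check the tagged strain on one representative per family, but that could mislead me. Resistance to one compound can survive tagging while resistance to its relative drops nearly tenfold. There is little evidence on how common that is, so I can only know by running all three strains together on the whole panel.

I will economise on concentration ranges. For the tagged strain, I will centre twofold dilutions near a quarter of the parental MIC and go down to at least one thirty-second. Each drug gets two MIC ratios: parent/tagged for what I have lost, and tagged/null for what I have kept. A one-well difference needs repeating.

Since I am only tracking expression, I don't need parental resistance. I do need a wide margin over the null everywhere, or I will retag.

After that, my exposures come from the tagged strain's MICs, with growth curves and blots to find each drug's window. Any mutants derived from it get compared with it too. If we want the native dose response, I will check RNA in the parent.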